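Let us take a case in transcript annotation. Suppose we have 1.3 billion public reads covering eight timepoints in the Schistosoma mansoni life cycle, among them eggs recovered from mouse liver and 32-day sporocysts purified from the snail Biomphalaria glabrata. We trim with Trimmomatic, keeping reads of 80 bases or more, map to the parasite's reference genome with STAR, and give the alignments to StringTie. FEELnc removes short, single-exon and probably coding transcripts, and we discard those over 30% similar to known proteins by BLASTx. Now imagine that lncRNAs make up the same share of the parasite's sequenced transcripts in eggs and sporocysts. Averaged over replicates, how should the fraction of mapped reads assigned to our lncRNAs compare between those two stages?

We begin with what each step lets through. STAR places reads on the S. mansoni genome, and StringTie builds transcripts only from those alignments. FEELnc and BLASTx then narrow the set to long, spliced transcripts with little sign of coding for protein. Our fraction is the number of reads assigned to that set divided by the number mapped to the parasite.

Because the sporocysts come from snails, we might wonder whether leftover snail RNA could be assembled and counted as parasite lncRNA. For that to happen, snail reads of at least 80 bases would have to align well to the schistosome genome, and then support multi-exon models that survive our filters. Snails and flatworms have been separate for more than half a billion years, so very few of their sequences are close enough. The likeliest exceptions are stretches of ribosomal RNA and highly conserved coding genes, which would generally fail the exon or coding filters, and which should add little to the mapped total from purified material. Host carryover would be a real concern if we assembled reads without a reference. Here, nearly all snail reads simply remain unmapped, as do mouse reads from the eggs.

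Those unmapped reads enter neither our numerator nor our denominator. As an illustration, suppose that lncRNAs account for 2% of parasite reads. A clean library of ten million reads gives 200,000 lncRNA reads. If half of the library is snail, we obtain 100,000 out of five million mapped, which is still 2%. We lose some depth and see a lower mapping rate, but the proportion is preserved.

We therefore expect the fraction of mapped reads assigned to our lncRNAs to be about the same in eggs and sporocysts, within the variation among replicates, even though the individual lncRNAs contributing to it may differ considerably.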